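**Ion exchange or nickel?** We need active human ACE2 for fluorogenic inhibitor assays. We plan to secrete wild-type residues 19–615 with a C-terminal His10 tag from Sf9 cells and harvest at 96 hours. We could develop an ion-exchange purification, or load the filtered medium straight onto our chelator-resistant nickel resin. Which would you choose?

**Best answer:** Most people would worry about insect medium stripping the nickel, but your resin is made to resist that.

More interesting is the long incubation of an enzyme with its own tail, since reactions that continue during a wait can erase the form you want. A drug metabolite can similarly disappear during prolonged plasma preparation, probably by decomposing. The full ACE2 ectodomain, 19–740, probably uses its carboxypeptidase activity to remove its His tag, and needs protection such as the T371W mutation.

That problem requires a construct whose tag is vulnerable. Yours ends at 615, and this catalytic-domain construct is known to purify with a C-terminal tag. Choose nickel and keep the wild type, with no EDTA in the culture. Wash with 20 mM imidazole in 50 mM HEPES pH 7.5 and 150 mM NaCl, then elute with 300 mM imidazole.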